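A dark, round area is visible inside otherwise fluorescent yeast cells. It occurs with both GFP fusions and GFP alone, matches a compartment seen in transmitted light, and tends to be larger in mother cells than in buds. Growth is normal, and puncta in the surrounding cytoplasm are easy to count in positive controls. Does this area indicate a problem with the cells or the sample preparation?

No, that is almost certainly the vacuole, and your cells sound healthy. Cytosolic GFP and most fusions do not cross the vacuolar membrane, so the interior looks dark against the cytoplasm. Mothers normally have larger vacuoles than buds, and seeing the same thing with GFP alone shows that your fusion is not responsible.

You can carry on counting puncta as you are. If you also measure mean cytoplasmic intensity, exclude the vacuole from the mask, because otherwise cells with large vacuoles will seem artificially dim. Stacks at about 0.3 to 0.5 µm spacing will catch puncta lying above or below it.

Vacuoles enlarge in stationary phase, during starvation and when cells are placed in water. For consistent images, harvest at a similar density, such as an OD600 of 0.4 to 0.8, mount in synthetic medium and image promptly.

Confirmation is unnecessary for routine work, but if you want it for a figure, FM4-64 will outline the vacuole in red after a pulse of about 20 minutes and an hour in dye-free medium.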